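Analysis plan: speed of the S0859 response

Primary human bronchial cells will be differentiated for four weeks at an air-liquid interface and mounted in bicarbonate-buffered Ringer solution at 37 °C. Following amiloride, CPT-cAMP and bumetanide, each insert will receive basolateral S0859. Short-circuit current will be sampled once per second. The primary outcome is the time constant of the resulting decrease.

Fitting from addition would include a small, temporary current increase, provisionally attributed to calcium-activated chloride channels, and bias the outcome. We will therefore time this increase in matched inserts pretreated with CFTRinh-172 and fit a single exponential plus plateau only to later data.

Two secondary analyses are conditional. Suppression with apical CaCCinh-A01 will be used only if it removes the increase without reducing cAMP-stimulated current. Subtraction of the baseline-corrected, CFTR-blocked recording will be used only if that recording recovers to baseline, because S0859 also inhibits CFTR-independent current in some preparations.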